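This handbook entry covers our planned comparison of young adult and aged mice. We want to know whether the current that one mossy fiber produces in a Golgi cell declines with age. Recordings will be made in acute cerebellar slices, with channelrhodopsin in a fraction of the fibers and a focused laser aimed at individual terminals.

1. **Block inhibition and target one terminal.** Use a 9 µm spot and 100 µs pulses of 473 nm light at 1 Hz. Leave out 4-aminopyridine for now, since it raises excitability and can change release.

2. **Build a recruitment curve at every terminal.** Collect 80–100 trials per energy. Never borrow another site's setting, because requirements span about a twentyfold range.

3. **Measure amplitude on the plateau.** This step matters most. Dimming until failures are frequent, as in conventional minimal stimulation, leaves currents at this synapse that are late, irregularly timed and very roughly 40% as large. Plateau responses are stable and prompt, though about 15% of trials still fail. They are said to resemble electrically evoked responses in size, but have not been proved to equal the true single-fiber amplitude.

4. **Test the effect in our slices.** It is not a uniform finding across laboratories. At a few terminals in each age group, interleave 80–100 trials each of no light, near-threshold energy and plateau energy. Apply one 10–15 ms window throughout so that rates are comparable.

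5. **Interpret the small, late events.** If they are more frequent near threshold than without light, the pulse evokes them, so remain on the plateau. If the rates are alike, count them as background, narrow the window and recalculate the amplitude of successes. Minimal stimulation is acceptable only where threshold and plateau successes are the same size.

6. **Assess isolation last.** With amplitudes recorded, add 15 µM 4-aminopyridine, switch to 1 ms pulses and move the spot in 2 µm steps. Responses should disappear beyond about 7 µm from the best position. This lateral scan cannot rule out a terminal above or below the target.

7. **Compare ages.** Keep the terminals that pass the scan, and use their drug-free plateau amplitudes for both groups.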